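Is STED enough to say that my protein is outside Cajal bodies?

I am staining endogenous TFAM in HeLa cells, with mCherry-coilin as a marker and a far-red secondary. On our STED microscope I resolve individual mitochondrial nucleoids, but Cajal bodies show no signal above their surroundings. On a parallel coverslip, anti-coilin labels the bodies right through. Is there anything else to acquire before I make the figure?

Yes, you need images of your TFAM antibody on Cajal bodies known to hold TFAM. STED resolves only the label that has bound. Your coilin stain shows penetration by that antibody, but TFAM epitopes could be concealed there despite being exposed in nucleoids.

Make GFP-TFAM without the mitochondrial presequence so that it can reach the nucleus, leaving the epitopes intact. Express it by itself and with mCherry-coilin, and stain exactly as before. Pick bodies by direct GFP fluorescence, including faint cells, and make sure the antibody picks up diffuse fusion.

At matched resolution, such as confocal for both channels, compute (body − background)/(local nucleoplasm − background). Optimise acquisition separately for untransfected cells.

A raised GFP ratio with an antibody ratio near one means the stain is blind there, so your legend should say "undetermined". If they rise together, "no detectable enrichment" is fair. If no Cajal bodies turn green, you still lack validation. This artefact is only sparsely documented, and the construct checks for it without establishing where native TFAM goes.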